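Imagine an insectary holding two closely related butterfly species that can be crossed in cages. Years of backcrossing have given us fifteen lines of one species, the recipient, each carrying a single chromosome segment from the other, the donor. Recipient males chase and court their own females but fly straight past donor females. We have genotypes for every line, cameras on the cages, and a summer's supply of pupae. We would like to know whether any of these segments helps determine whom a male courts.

You will be tempted to offer females of the two pure species. But suppose a male rejects donor females for both their scent and their color. A segment that changes his response to scent leaves the color objection standing, and you record a zero for a segment that matters. You need a female he objects to less, such as an F1 hybrid.

Begin with a pilot, offering donor, F1 and recipient females to segment-free males and a few lines. You want a target that is courted sometimes but clearly disfavored. If donor females already draw appreciable courtship, simply use them. If F1 females lack the donor cue, they won't do.

Next, confirm that males with the whole donor chromosome favor F1 over recipient females. That tells you the substitute still measures the species difference.

Now divide each line's males equally between F1 and recipient females, and fix your scoring rule. For flies, it is courtship in at least three of 30 minutes, which you should adapt to your butterflies. With fifteen lines, allow roughly 80 males per target per line for 80% power to detect a gap of 25 to 30 percentage points.

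The comparison matters as much as the target. Within each line, take the fraction courting F1 females minus the fraction courting recipient females. Apply Fisher's exact test with Holm correction, and look for positive differences. Let the other lines be your reference. Carrying a segment or marker may depress courtship generally, so an ordinary line can look shifted beside segment-free males.

Finally, if the suspected cue is a pheromone, test hits on recipient females perfumed with it or with solvent alone.

This approach rests on slim evidence from flies, so take your pilot seriously. And don't exclude a region on a negative result, particularly where a remaining recipient copy could hide a recessive donor allele.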